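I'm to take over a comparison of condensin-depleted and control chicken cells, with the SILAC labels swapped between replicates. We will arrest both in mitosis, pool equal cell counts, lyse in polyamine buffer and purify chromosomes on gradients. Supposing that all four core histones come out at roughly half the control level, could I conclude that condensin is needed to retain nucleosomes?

A labelling artefact would be most people's first thought, but the swap covers that. What bothers me is that we count the starting material and measure only a fraction recovered from it. If a treatment sends more target into the waste, the shortfall looks like real absence. I remember that bacteria making a fluorinated sugar phosphate can seem unproductive when only their pellets are analysed, because the product ends up in the medium, possibly by leakage.

My equivalent of that medium is everything outside the chromosome band. Chromosomes without condensin are probably fragile, and are recovered about half as well. That alone could give the supposed result with every nucleosome in place, so I couldn't claim histone loss. Forcing H4 to one afterward might not rescue the other ratios either.

I'll isolate the two populations separately and compare DNA yield per mitotic cell and micrococcal nuclease ladders. Lower yield with unchanged spacing would point to poor recovery. Then I'll mix equal DNA masses, measured by PicoGreen before SDS, and normalize to H4 only if the core histones come out balanced.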